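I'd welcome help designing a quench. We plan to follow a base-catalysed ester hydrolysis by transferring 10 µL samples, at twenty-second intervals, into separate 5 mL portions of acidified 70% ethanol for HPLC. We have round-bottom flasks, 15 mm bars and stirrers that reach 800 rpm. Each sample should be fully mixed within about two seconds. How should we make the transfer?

Your timing depends on how soon a droplet becomes part of a much larger stirred volume. Stirring is only some of that story. A droplet touched onto a liquid probably rides on top before being drawn down, while one that hits with some speed gets straight into the circulation.

For you, any part of the sample that hasn't met acid may still be reacting. The natural, careful movement of touching the tip to the surface could make early samples older than their labels, and overstate their conversion. Even at 800 rpm, expect that method to take around five seconds to mix.

Let the sample fall instead. With vigorous stirring in a flask like yours, 3.5 cm of free fall divides mixing time by about five to eight, whereas doubling the rpm divides it by three to five. Start with a guide holding the tip 3.5 cm above the liquid, at 800 rpm, which should give roughly a second. Make sure that the drop detaches cleanly. You can't trade away the stirring, since by 200 rpm the benefit is gone.

Before using real samples, test three heights against three speeds. Put acidified methyl red and thymol blue in the flask, add a drop of equivalent base, and film at 240 frames per second. Accept a setting only if at least four repeats all reach 95% mixing within your two seconds.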